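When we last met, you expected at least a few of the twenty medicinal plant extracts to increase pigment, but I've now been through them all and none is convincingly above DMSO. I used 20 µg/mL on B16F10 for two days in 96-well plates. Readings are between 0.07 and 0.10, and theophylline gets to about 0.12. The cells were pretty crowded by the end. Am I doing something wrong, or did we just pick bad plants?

I wouldn't blame the plants yet. Theophylline is barely above your other wells, so the assay could easily miss a moderate hit. Most likely there is too little melanin in a 96-well plate after two days, with background making up much of the reading. Crowding may also be blunting the response.

Before rescreening, run just the controls. Seed about 50,000 cells per well in 6-well plates, treat the next day and allow 72 hours, aiming for 80 to 90% confluence at harvest. Use phenol red-free DMEM, which has more tyrosine than RPMI, and compare DMSO with 100 nM αMSH or 100 µM IBMX. Dissolve the washed pellets in 150 µL of 1 M NaOH with 10% DMSO at 80 °C for an hour, read at 405 nm, subtract the blank and normalise to protein. Read the medium too, since B16F10 cells release a lot of their melanin.

You want visibly darker pellets and at least a twofold increase. If you don't get that, thaw an earlier passage, because these cells can lose their pigmentation in culture.

Once the controls work, retest at 10, 30 and 100 µg/mL, since 20 is lowish for crude extracts, with a viability check and cell-free wells for extract colour. Test each with and without the highest αMSH dose that does nothing alone (titrate around 0.2 nM), comparing the combination with that dose by itself. Your cultures lack the αMSH that keratinocytes supply in skin, so an extract that only amplifies it can look inactive even with working controls, though how often is unknown. If they're flat both ways, I'd move on to other plants.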